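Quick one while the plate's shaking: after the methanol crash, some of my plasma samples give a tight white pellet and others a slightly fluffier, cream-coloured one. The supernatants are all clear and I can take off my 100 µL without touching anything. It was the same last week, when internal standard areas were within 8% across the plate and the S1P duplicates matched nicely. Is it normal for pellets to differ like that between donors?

Yes, that's normal, and you can carry on. Plasma differs between donors in its protein and lipid content, and both affect how the precipitate packs. A fluffier, creamier pellet often comes from someone with more lipoprotein or a recent meal, while natural pigments such as bilirubin add a little colour. Small differences in how quickly the methanol mixes in also change the texture.

What matters is that the supernatants are clear and you can take your 100 µL cleanly. With the same pellets last week, internal standard areas within 8% and matching duplicates are good evidence that the difference isn't affecting your measurement, so there's no reason to change the method.

Softer pellets are a little easier to disturb, so carry the plate gently from the centrifuge, transfer soon after the spin and keep the tips at your usual height. If you do stir one up, return the liquid to its well and spin again at your normal settings before taking it off. Seal the collection plate promptly, since methanol evaporates quickly.

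The colour worth noting for S1P is pink or red in the plasma before extraction, because red cells carry plenty of it and haemolysis can raise the result. A cream pellet isn't a sign of that, and those wells can be treated like all the others.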